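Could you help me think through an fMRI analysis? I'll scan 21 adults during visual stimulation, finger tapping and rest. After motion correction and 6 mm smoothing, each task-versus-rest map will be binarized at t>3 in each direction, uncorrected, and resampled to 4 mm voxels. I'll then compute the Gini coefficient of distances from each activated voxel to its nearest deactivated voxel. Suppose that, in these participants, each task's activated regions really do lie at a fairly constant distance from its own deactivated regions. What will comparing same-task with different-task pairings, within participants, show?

Gini measures spread relative to the mean, so a fairly constant separation should score low. As a rough illustration, distances of 25 ± 6 mm give about 0.14, whereas less orderly ones of 25 ± 13 mm give about 0.3. Rounding to 4 mm voxels adds only a millimetre or two of scatter.

False deactivations could shorten the nearest distances. At t>3, roughly 30 of 20,000 voxels pass by chance in each direction, in scattered specks tens of millimetres apart. These will blur your pattern, particularly if true separations are long, but they affect both pairings and are unlikely to reverse the difference. A modest cluster-size filter would check this.

Smoothing also keeps opposite signs in one map roughly 6 to 10 mm apart, whereas different maps can overlap. That favours lower same-task coefficients even without biological regularity. Here it acts in the same direction as the effect you have stipulated, so it can inflate the difference but won't hide it.

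Under your supposition, expect lower Gini coefficients for same-task pairings in most participants. To establish how much of that gap reflects real spacing, compare it with the gap from surrogate maps matched for smoothness, extent and between-task correlation, rather than with zero.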